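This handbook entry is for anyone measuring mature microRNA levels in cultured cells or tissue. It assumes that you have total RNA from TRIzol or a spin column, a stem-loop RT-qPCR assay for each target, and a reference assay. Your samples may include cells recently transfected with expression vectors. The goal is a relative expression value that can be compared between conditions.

1. Plan on DNase treatment. Both extractions retain DNA, and precursor-encoding DNA can register as miRNA even with a hydrolysis probe. Plasmid is the main concern. In untransfected tissue, abundant targets should barely change, although scarce ones might.
2. Mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL. Make an enzyme-free twin to reveal what digestion removes.
3. Give both an hour at 37°C. Add EDTA to 5 mM to protect the RNA, inactivate for 10 minutes at 75°C, and put them on ice.
4. Requantify and reverse transcribe 10 ng from each, because inputs above about 20 ng can distort normalization to U6.
5. Compute 2^(ΔCt treated − ΔCt twin), with ΔCt as target minus reference. This estimates inflation, and a value near one makes treatment optional for that assay and sample type.
6. Never substitute a no-RT control for this comparison, because most DNA-derived signal requires reverse transcription.
7. Process pure plasmid or genomic DNA both ways to verify susceptibility and digestion, since few assays have been characterized.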